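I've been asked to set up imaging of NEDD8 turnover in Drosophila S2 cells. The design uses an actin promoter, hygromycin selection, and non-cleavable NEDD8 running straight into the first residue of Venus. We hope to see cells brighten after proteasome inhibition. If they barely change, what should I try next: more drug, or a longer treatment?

Both options assume that more protein means more light, yet this fluorophore has a folded domain fixed hard against its start. Such crowding can silence a tag, probably by interfering with folding or maturation. A protein that accumulates in the dark looks just like one still being destroyed. If NEDD8 does this to Venus, I could escalate to toxic doses of a drug that was working all along.

The direct NEDD8 fusion to EGFP is nearly dark in mammalian cells, and eight intervening residues restore fluorescence without preventing rapid turnover. For Venus in fly cells, that gives me only a suspicion. I'll therefore build two versions with different eight-residue spacers, and image and blot all three with and without inhibitor. I'll calculate fluorescence gained per unit of band gained, alongside a destabilized Venus known to fluoresce. I'll keep a version that approaches that standard and still disappears quickly in a cycloheximide chase.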